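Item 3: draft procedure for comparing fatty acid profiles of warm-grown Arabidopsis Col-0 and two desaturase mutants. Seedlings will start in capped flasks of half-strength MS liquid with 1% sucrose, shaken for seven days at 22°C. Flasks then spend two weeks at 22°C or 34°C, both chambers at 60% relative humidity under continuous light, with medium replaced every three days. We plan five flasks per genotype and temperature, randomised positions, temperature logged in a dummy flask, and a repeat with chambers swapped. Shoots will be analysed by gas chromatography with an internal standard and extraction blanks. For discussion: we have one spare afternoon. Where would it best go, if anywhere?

These seedlings will build their fatty acids from carbon supplied by sucrose and photosynthesis, so I first wonder whether the warm flasks end up differently fed. Over two weeks, unattended cultures could exhaust their sugar or concentrate their salts through evaporation. These are capped and receive fresh medium every three days, which limits both. The same chamber humidity dries more strongly at 34°C, but the shoots experience the nearly saturated air inside the flask, so I see no hidden drought treatment.

Desaturation then requires oxygen, which is less soluble in warm liquid. That could contribute to a temperature effect, although I read the flasks as remaining on their shakers, and each medium change also renews the headspace. All three genotypes share those conditions. The conclusions will describe liquid-grown seedlings, and an afternoon of oxygen readings would not alter that scope. Lamps could heat the medium above its set point, but the dummy flask will record that, while randomisation and the chamber swap address position and chamber effects.

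Once made, the fatty acids can move between membrane lipids and storage oil, be broken down, or go to the roots. Movement between lipid classes does not remove them from a total shoot profile, and turnover or altered allocation is part of the response being measured. Seed reserves should be largely spent by the end of the first week, and two further weeks allow plenty of new tissue to form at the assigned temperature. A mutant may grow poorly at 34°C, but gas chromatography needs little material, and each flask pools seedlings.

After harvest, lipases may free some acyl chains, which ordinary acid-catalysed methylation still recovers. Polyunsaturated chains can oxidise, but nothing here suggests unusual exposure beyond routine extraction. The internal standard tracks general recovery, and the blanks expose contaminating palmitate and stearate. Five flasks per combination, repeated, give real replication for comparing genotypes.

I find no gap that the spare afternoon would usefully close, so I would leave it free and run the procedure as drafted.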